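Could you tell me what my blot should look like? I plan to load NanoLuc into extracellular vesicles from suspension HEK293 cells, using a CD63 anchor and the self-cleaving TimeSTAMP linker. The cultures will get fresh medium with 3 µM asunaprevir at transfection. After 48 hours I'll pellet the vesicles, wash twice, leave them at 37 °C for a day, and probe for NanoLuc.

Your schedule assumes that an enzyme silenced during packaging will wake up afterwards. But purified particles are a different environment from cells, and a pause can turn out to be permanent. If your linker's protease stays idle, you'll see a strong fusion band and hardly any free NanoLuc, and might wrongly blame the cloning.

That is what happens with Cre as cargo, even after three days of warming, and the cause is unknown. For NanoLuc it is my expectation, but needs checking.

To get free cargo, leave asunaprevir out from transfection through purification. Cutting seems slow enough for some fusion to be loaded first. Blot equal particle numbers from treated and untreated cultures, at 0 and 24 hours of warming. If NanoLuc follows Cre, only the untreated sample should have a clear free band, and neither should gain with time. In that case, drop both the drug and the incubation.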